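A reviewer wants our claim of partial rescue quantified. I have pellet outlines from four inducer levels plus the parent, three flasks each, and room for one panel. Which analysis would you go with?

I'd plot distance from the parent against inducer level. Take each flask's median log diameter and aspect ratio, scale each by its standard deviation among parent pellets, and calculate the Euclidean distance from the parent mean. Show all three flasks and their mean, plus a baseline band from comparing each parent flask with the other two.

Include solidity only if your images show that it tracks recovery. Normal hyphae returning in patches can roughen the outline, so scores containing solidity, including morphology number, may understate rescue.

Partial rescue needs two comparisons: induced cultures must be closer to the parent than uninduced (or lowest-dose) ones, yet remain above baseline. Report both differences with 95% confidence intervals, using flasks as replicates, and quote the percentage of the gap closed.

Check the features separately first, since opposing trends can hide in a distance, and report any that disagree. If one captures the defect, plot that instead, as it's easier to read. Representative outlines fit nicely above each dose.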